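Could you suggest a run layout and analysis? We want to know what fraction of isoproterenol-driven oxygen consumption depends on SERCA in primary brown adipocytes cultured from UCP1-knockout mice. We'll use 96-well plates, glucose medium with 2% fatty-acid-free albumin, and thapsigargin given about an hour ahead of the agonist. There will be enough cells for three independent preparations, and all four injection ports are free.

You will be expressing one level relative to another, with an intervention that can affect both. If the comparison level climbs, the calculated effect shrinks even when the level of interest is untouched. Antigen researchers run into this when forced breakdown of a protein puts more of its fragment on the cell surface. The total of the presenting molecule can climb too, probably because fragment supply limits it, so normalising to it conceals part of the increase.

For you, the vulnerable level is unstimulated respiration. Thapsigargin can raise it in these adipocytes without changing the isoproterenol peak. Counting from there, or subtracting thapsigargin-only wells, would yield apparent inhibition and could send you after a calcium cycle that contributes little.

Start by recording an untreated baseline, B. Inject 5 μM thapsigargin or vehicle from port A, and read at six-minute intervals for an hour to obtain D. Then inject 100 nM isoproterenol and capture the peak, P. From group means, calculate 1 − (P − B)drug/(P − B)vehicle, and expect a value near zero in these cells. Use FCCP in parallel wells to check that equal peaks aren't simply a respiratory ceiling. A smaller P − D alone is no evidence of dependence; P − B must fall too.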